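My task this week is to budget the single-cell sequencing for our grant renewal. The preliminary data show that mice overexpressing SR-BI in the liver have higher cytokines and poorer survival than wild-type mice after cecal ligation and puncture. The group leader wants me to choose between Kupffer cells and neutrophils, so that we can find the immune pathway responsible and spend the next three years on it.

Either choice could buy us an expensive description of steroid deficiency. Liver SR-BI overexpression can strip resting adrenals of lipid and weaken septic corticosterone output, even with hardly any transgene expressed there. I will first budget for adrenal lipid staining, septic corticosterone and a survival experiment giving each genotype steroids or vehicle. Rescue must mean that treated transgenics outlive vehicle-treated transgenics, because curves also converge when steroids hurt wild-type mice. If rescue and both adrenal measurements agree, our sequencing design must include hormone replacement before we attribute anything to immunity.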